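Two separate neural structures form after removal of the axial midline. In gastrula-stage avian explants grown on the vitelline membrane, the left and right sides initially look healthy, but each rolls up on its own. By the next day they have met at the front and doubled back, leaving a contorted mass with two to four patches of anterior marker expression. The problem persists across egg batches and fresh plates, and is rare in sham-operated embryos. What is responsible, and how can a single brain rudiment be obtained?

Most likely the wound stays open as the blastoderm spreads on the membrane, so the halves roll up separately, grow forwards, collide and push back into the gap. The extra patches are probably one anterior territory split and folded.

Remove the narrowest strip you can, draw off fluid, and press the edges together. Then stop the spreading by burning small spots in the membrane with a soldering iron at about 250°C, all round the explant and as close as you can without scorching it. Allow an hour or two at room temperature for healing, and check that the edges still touch before incubating.

Photograph hourly at first. A widening gap confirms traction, whereas edges that curl under while staying close suggest poor contact, so flatten and reappose them. If spreading persists, trim away the outer area opaca or culture directly on agar-albumen.

Should a healed explant still form two rudiments, suspect lost midline signals and try a prechordal graft. Even a single rudiment will lack ventral forebrain without them.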